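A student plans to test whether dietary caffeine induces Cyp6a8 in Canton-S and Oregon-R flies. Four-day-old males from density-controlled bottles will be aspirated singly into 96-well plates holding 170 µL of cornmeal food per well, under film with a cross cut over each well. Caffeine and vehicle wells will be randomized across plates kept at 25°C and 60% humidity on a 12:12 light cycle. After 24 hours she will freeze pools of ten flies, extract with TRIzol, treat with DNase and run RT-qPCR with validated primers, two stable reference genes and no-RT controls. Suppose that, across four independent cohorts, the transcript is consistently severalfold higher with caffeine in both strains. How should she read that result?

The qPCR signal reflects Cyp6a8 template relative to the reference transcripts, so I first wonder whether it could rise without any real change in the message. Genomic DNA is an unlikely source given the DNase treatment and no-RT controls. Related P450 transcripts could cross-amplify, but validated primers address that, and two stable references make a severalfold normalization artifact improbable.

Next I think about the housing. A standard well holds roughly 350 µL, so 170 µL of food leaves a small but workable space for one male. The cut film admits air, and moist food at 60% humidity should limit drying over 24 hours. Confinement might alter stress genes, but vehicle flies experience it too, and randomization spreads out plate and edge effects. If caffeine did nothing, I would expect these conditions to give a ratio near one. Matched sex, age, rearing density and lighting point the same way.

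Bitterness deserves more thought because it does track treatment. Flies might eat less caffeinated food, and hunger can shift metabolic transcripts. However, this is their only food and water for a full day, so some intake is very likely, and nothing described suggests refusal or sickness. A severalfold rise in a detoxification P450 also fits exposure to a plant alkaloid. A feeding contribution would matter for a claim about the signaling route, but her question is simply whether caffeine in the diet raises the transcript.

None of these risks looks strong enough to change the design, so I would go ahead as planned. She should read the result as good evidence that dietary caffeine, at this dose over 24 hours, induces Cyp6a8 mRNA in adult males of both strains. With agreement across four independent cohorts, I'm quite confident that the risk of an artifact is low.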